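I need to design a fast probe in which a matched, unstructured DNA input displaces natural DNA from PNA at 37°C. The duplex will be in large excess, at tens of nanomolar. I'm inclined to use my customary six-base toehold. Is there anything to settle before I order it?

Six comes from room-temperature all-DNA practice. With PNA–DNA at 37°C, one unstructured sequence family keeps gaining speed through ten bases, only approaching 10⁵ M⁻¹s⁻¹. Whether that reflects strong PNA pairing plus warmth or merely a weak toehold, ten is the sensible first choice. I should allow minutes to tens of minutes. To check my own sequence, I'll follow six-, eight- and ten-base inputs and a blank for at least an hour, until they level off. I'll keep ten unless a shorter toehold is equally fast, and read once the signal reaches 90% of its plateau.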